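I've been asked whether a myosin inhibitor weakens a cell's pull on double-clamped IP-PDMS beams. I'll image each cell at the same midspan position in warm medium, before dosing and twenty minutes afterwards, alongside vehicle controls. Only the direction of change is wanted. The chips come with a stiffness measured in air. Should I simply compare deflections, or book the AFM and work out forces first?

The supplied number describes these springs outside their working environment, and thin anchored spans can be sensitive to that. Beams like mine can be around six times softer in liquid, perhaps because stored tension eases, so forces calculated from the label could be far too large.

But does stiffness enter my answer? Both images show the same beam, already immersed and loaded at the same spot, and its stiffness holds steady in warm medium. Whatever the value, less deflection means less force. No recalibration could reverse that ordering.

I'll skip the AFM, compare paired deflections against the vehicle controls, and report whether the pull decreases.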